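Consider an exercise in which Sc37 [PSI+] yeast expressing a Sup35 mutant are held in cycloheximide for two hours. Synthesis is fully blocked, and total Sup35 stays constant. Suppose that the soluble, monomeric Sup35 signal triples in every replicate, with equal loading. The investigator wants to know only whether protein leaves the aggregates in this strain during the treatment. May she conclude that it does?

With synthesis blocked, a falling baseline can conceal a rise in soluble protein, but it cannot produce one. In wild-type yeast carrying Sc37 or Weak [PSI+], soluble Sup35 declines during a chase, probably because aggregates continue to take up monomer. That causes trouble when a mutant's signal stays level, as it does with G58D at a 1:1 ratio. A level signal has to be judged against the wild-type decline before it can be interpreted.

Here, however, the soluble pool triples. No new Sup35 is being made and the total is unchanged, so the extra monomer must have come from protein that was previously aggregated. Any recapture would only make the observed gain an underestimate of the amount released. Her question also concerns this one strain, so the answer does not depend on how wild-type cells behave.

The ordinary analysis is therefore sufficient. She should divide the final soluble signal by the initial one, confirm that the ratio is clearly above 1 across replicates, and conclude that Sup35 is released from the aggregates.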